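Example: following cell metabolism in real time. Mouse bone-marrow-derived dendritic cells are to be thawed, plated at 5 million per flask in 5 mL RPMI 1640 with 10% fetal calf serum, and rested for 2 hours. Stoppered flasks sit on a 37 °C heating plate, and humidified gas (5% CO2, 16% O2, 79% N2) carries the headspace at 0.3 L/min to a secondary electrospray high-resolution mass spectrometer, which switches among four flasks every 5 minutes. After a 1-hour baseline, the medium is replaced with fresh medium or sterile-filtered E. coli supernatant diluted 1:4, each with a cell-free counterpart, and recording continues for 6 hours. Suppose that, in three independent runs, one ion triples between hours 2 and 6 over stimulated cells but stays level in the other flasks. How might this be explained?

The rise needs both cells and stimulus, so I first wonder whether the cells are dying. They have warmth, serum, humidity, 5% CO2 and nearly normal oxygen, much as in an incubator. Oxygen demand is roughly 5 to 10 nmol per minute, against a few tens that could diffuse through a shallow layer of medium. Glucose starts at roughly 8 to 11 mM, and I would expect only 1 to 2 mM to be consumed. Nothing obvious runs out, and damage from the apparatus should also affect the unstimulated cells, whose signal stays level. The supernatant could kill some cells, but activation is much likelier than extensive death within six hours.

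Could increased glycolysis instead acidify the medium and drive off a volatile acid already in the bacterial supernatant? The cell-free flask would miss that. Tripling the neutral fraction requires a fall of about 0.5 pH units. Roughly 1 to 3 mM lactate against about 20 mM bicarbonate, with CO2 held constant, gives less than 0.1 units, or at most about a 25% increase. That is far too little.

Each flask is sampled every 20 minutes, so instrument drift is shared and a four-hour rise is well resolved.

My best explanation is that bacterial products activate the dendritic cells and change their metabolism, increasing release of a volatile compound on the usual timescale of Toll-like receptor responses. Naming it requires fragmentation and a standard, and isotope labelling would show whether the cells make it from their own nutrients or convert a supernatant component.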